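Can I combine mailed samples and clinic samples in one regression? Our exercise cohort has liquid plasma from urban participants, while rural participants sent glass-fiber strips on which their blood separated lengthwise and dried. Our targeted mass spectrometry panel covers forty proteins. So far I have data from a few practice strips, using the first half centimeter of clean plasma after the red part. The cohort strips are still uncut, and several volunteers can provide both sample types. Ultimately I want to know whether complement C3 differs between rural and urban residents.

Move your cut before processing the cohort: drop the first 5 mm after the red cells and extract the full-width stretch from 5 to 20 mm. The part you have been using can be close to twice as protein-rich per area as the remainder, however clean it looks. Since only rural participants used strips, that excess would masquerade as an effect of residence.

Confirm the window on volunteer strips, as it has not been widely tested. With triplicates from two or more people, assay successive 5 mm slices and find where raw recovery per area flattens. Adjust the cuts if needed, then hold them fixed and inside the plasma zone. Expect a remaining decline of roughly a quarter across the window, which is why small punches are a poor substitute. Different membranes or blood volumes, unusual hematocrits and short plasma zones need their own maps.

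Next, calibrate microliters per square centimeter for that window using paired liquid plasma. Multiply each piece's area by this factor to get its volume. Consistent cutting alone does not establish absolute accuracy.

Then plot every protein's relative departure from its replicate mean, strip by strip. Where the whole panel rises or falls together, multiply each response by (mean total protein across strips / total protein of that strip). This erases genuine total-protein differences between people too, so retain the unadjusted values and run your regression both ways.

Finally, check that C3 and your other targets have coefficients of variation under 20%, and look at each one's strip-to-liquid ratio across the volunteers. A near-perfect R² for the panel can coexist with twofold errors in particular proteins. Hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2 tend to run high, while hydrophilic and nucleic-acid-binding proteins may be underrecovered.

Pool the datasets only if C3 agrees between the paired samples. Otherwise your model cannot distinguish where people live from how their blood was collected.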